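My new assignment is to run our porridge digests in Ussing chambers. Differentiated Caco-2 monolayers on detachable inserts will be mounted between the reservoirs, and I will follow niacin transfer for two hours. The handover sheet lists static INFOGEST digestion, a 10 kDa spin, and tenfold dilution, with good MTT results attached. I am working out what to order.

Changing the apparatus leaves the same cells facing the same digest. Those MTT results cannot reassure me, because 10 kDa filtrate can open a living monolayer and exaggerate transfer. I will order 3 kDa units and start at 1:10, which is normally tolerated; 1:5 would need testing with porridge specifically. Because this has not held in every lab, I will pilot it in the chambers. I will divide final by initial resistance and require at least 80% of the medium-only value, with viability meeting the same threshold, or else dilute further.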